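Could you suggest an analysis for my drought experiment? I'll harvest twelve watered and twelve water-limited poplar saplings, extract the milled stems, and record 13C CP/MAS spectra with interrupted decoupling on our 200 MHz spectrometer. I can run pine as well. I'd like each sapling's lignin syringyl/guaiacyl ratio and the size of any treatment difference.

Fit the peaks, because subtracting pine would roughly halve your ratios relative to HSQC and flatten any drought difference. Establish positions, widths and shapes on one representative sapling, with syringyl at 153 ppm and guaiacyl at 148.5 and 146.5 ppm. Vary only amplitudes thereafter, and divide syringyl area by total guaiacyl area.

Experience differs across labs, so first compare fitting with subtraction on several saplings covering the range. Keep the fit if they agree. If they conflict, run HSQC on those saplings and analyze both treatments with the method that matches it better.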